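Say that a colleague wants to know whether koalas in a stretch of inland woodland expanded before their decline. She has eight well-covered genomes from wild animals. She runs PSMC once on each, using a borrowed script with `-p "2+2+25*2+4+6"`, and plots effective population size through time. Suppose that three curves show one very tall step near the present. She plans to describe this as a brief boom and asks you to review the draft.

One run cannot support that boom. Her script splits the first time interval, which removes single-interval spikes from some koala genomes but creates them in others. She should add the unsplit `"4+25*2+4+6"` and the four-way `"1+1+1+1+25*2+4+6"` for all eight animals, changing nothing else, and overlay each animal's three curves. Presenting each genome's least spiky curve, with the alternatives shown, is workable, though not proven more accurate than one shared pattern. If the tall steps come and go between runs, she should drop the boom from the draft.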